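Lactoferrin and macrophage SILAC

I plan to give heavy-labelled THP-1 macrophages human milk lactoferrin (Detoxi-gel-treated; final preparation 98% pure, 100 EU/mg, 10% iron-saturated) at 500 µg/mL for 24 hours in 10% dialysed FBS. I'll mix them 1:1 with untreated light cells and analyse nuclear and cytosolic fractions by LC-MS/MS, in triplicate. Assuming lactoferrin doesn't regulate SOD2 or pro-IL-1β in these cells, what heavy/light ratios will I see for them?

The heavy cells receive everything in your lactoferrin preparation, while the light cells receive none of it. At 0.5 mg/mL and 100 EU/mg, that includes 50 EU/mL of endotoxin, or roughly 5–10 ng/mL of LPS, even after Detoxi-gel. THP-1 macrophages commonly respond at around 0.1–1 ng/mL, and both SOD2 and pro-IL-1β are strongly induced through TLR4 and NF-κB. The 98% protein purity offers no reassurance here, and mixing 1:1 cancels only errors arising after the cells are combined.

You could argue that lactoferrin binds LPS and will neutralise it. It can dampen responses, but it would need to suppress roughly 99% of this dose to make it negligible, and lactoferrin-bound LPS can still signal through TLR4. Dialysed serum also retains LPS-binding protein and soluble CD14, which deliver LPS to the receptor. I wouldn't expect anything close to complete protection.

The labels could also differ in their own right, through incomplete incorporation or arginine-to-proline conversion. In well-labelled cells these cause modest downward shifts across many proteins, too small to hide a strong induction. A label swap would expose that bias, but the endotoxin response would simply follow the lactoferrin.

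Expect heavy/light ratios well above 1 for both proteins, even though lactoferrin itself regulates neither. As rough estimates, SOD2 should rise severalfold and pro-IL-1β severalfold to more than tenfold, with its light signal possibly too weak for a precise ratio. Pro-IL-1β will be mainly cytosolic, while SOD2 will appear wherever your fractionation puts mitochondrial contents. Before the SILAC run, compare the preparation with and without a TLR4 inhibitor such as TAK-242, alongside LPS alone at 50 EU/mL. For the experiment itself, aim for lactoferrin at or below about 0.1–0.2 EU/mg, since blocking TLR4 could also hide real lactoferrin effects.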